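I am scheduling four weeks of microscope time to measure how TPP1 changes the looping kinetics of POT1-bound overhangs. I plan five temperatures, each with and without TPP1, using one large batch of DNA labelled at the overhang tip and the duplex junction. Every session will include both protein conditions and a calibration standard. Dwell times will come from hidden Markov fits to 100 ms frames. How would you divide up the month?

Drift between sessions would normally come first, but your paired conditions and calibration standard already cover it. I am more concerned that the entire schedule rests on one line of sight into a three-dimensional motion. When a moving part heads toward somewhere other than the sensor, large displacements yield small signal changes. States that are physically distinct then crowd together, and fitting cannot reliably recover transitions that sink into the noise.

Your sensor sits at the junction, while the bound tip can come closest to the duplex several base pairs further along. The fits would probably miss some loops and merge the intervals on either side, making extended states seem too long-lived. You could even conclude that a complex is static at all five temperatures.

Steady, low tip-to-junction FRET does not mean that looping is absent, so give the first week to choosing the acceptor site before you buy the large batch. Leave the donor on the tip, and compare the junction with positions roughly four and eight base pairs inside, at one temperature, with and without TPP1. Obtain bare and bound baselines for every construct. From hundreds of individual traces, find the dynamic fraction, then compare the FRET distributions of those dynamic traces. Choose the position with the widest reproducible range, which need not be the deepest, and use the remaining three weeks for the temperature series with that construct.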